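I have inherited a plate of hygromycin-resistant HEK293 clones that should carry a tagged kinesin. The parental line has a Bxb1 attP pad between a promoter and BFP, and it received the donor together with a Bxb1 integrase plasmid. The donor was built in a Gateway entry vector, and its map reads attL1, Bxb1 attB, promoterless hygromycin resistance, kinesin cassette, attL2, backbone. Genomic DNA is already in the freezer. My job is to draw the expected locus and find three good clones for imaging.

Seeing attB and attL on one donor makes me check which enzyme was used. With the lambda variant IntC3 and a lambda attP pad, such a donor tends to enter whole through attL, and screening only for attB junctions can miss the targeted clones. These cells received Bxb1, however. It is a serine integrase with its own recognition sites, and it does not use the lambda-derived Gateway sites. Here attL1 and attL2 are passengers, so the ordinary attP × attB map applies.

I will open the donor at Bxb1 attB. That puts the hygromycin gene immediately after the pad promoter, followed by the kinesin cassette, the backbone and the displaced BFP, with a hybrid Bxb1 site at each end of the insert.

One PCR will run from the pad promoter into the hygromycin gene, and another from the backbone into BFP. I will subclone cultures that give both bands, sequence the products, and check the insert's interior and copy number. Three clones that pass can go to the microscope.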